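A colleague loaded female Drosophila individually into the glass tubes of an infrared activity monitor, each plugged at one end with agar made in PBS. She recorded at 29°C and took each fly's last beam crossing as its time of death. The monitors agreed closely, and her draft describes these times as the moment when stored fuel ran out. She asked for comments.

Time to death without food depends on the medium as well as the fuel. PBS can shorten it by days, however precisely it is recorded.

Repeat with 2% agar plugs containing holidic buffer and minerals. A litre needs 3 mL glacial acetic acid, 3 g KH₂PO₄, 1 g NaHCO₃, 250 mg CaCl₂·6H₂O, 250 mg MgSO₄, 25 mg FeSO₄·7H₂O, 25 mg ZnSO₄·7H₂O, 2.5 mg CuSO₄·5H₂O and 1 mg MnCl₂·4H₂O, added after autoclaving. Allow ten days of recording. Because support is thin, retain some PBS tubes, and assay dying flies for remaining triglyceride and glycogen.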